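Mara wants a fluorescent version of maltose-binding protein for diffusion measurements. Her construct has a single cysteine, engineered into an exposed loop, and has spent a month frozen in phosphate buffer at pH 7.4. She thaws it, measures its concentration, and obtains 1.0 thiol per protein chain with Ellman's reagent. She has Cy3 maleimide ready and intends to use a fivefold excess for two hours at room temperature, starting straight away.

**1. When does such labeling go astray?**

Stored cysteine variants can form disulfide dimers that resist TCEP and need about 10 mM DTT. With the thiol blocked, prolonged incubation puts dye on lysines.

**2. Does that apply to Mara's sample?**

It does not. Ellman's reagent detects free thiols, and she found one per chain, so her cysteine is available.

**3. What should she do next?**

She should label as planned, remove free dye and measure incorporation by absorbance. There is no dimer to justify a DTT treatment or a comparison of reductants.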